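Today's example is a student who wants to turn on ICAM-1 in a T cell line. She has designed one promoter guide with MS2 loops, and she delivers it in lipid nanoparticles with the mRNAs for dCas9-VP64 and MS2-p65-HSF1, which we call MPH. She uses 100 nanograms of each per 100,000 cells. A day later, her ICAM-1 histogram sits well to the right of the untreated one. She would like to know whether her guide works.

Titrate the MPH message by itself, with a scrambled MS2-loop guide beside the real one at every dose. Why? Because MPH in excess can drive a promoter without being guided there. She might have seen that same shift with a useless guide.

Her starting mass ratio should be 0.8 parts dCas9-VP64, 0.00625 parts MPH and one part guide. Look at that middle number. It means about 0.6 nanograms where she used 100. Even 20 would be roughly thirty times the starting amount.

So she packages the RNAs individually, fixes dCas9-VP64 at 80 nanograms and guide at 100, and steps MPH from 100 down to 0.1, with a zero as well. She plots percent positive with her guide minus percent positive with scrambled. She wants the least MPH that brings this curve near its peak while scrambled stays around baseline. Finally, she combines the RNAs in one particle, varies the total dose and confirms that scrambled stays quiet.

The evidence behind that ratio is narrow, so she repeats this for any new promoter, cell type or formulation.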